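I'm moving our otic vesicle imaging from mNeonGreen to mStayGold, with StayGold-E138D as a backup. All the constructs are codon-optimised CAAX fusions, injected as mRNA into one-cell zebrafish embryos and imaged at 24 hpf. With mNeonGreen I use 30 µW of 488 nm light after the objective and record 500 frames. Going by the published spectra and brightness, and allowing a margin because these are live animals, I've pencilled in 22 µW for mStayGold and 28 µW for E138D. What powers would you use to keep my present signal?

Use 30 µW for mStayGold and 60 µW for E138D as your starting points. In day-old embryos with this kind of construct, mStayGold is about equal to mNeonGreen and E138D gives about half as much signal. Your 28 µW would therefore be roughly twofold too low, despite the margin. Should you try mBaoJin, it will also need more than 30 µW.

The published numbers describe purified protein. They leave out how much folds, matures and persists in a fish, though nobody has established what causes the gap. Your real gain will be slower bleaching, and mStayGold is the one I would choose for 500 frames.

Since my figures derive from one confocal system, verify them as follows.

1. Prepare mScarlet3-CAAX mRNA as a reference for injection variability. Co-inject about 40 pg with about 40 pg of each green mRNA, including mNeonGreen, at the one-cell stage.
2. At 24 hpf, collect three fields per embryo from about 20 embryos per construct without changing any settings.
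3. Remove the laser-off background from each channel, divide mean green by mean red, and average the three fields.
4. Compare the embryo values by Kruskal–Wallis followed by Dunn's tests.
5. Divide each candidate's mean ratio by the mNeonGreen mean to get B, taking B = 1 if you cannot distinguish them. Provided you are below saturation, your power is 30 µW/B.
6. Make sure that this power brings back your usual raw counts and crisp vesicle membranes.
7. Run your 500 frames in triplicate at several powers and normalise each trace to its start. Judge bleaching between traces that began equally bright, since equal power favours the dimmer protein. Note the power after the objective and the scan area, because zooming to a quarter of the area gives four times the average irradiance.

Don't be afraid of 60 µW on account of fading. E138D should still last longer than mNeonGreen, and step 7 will test that less firmly supported expectation.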